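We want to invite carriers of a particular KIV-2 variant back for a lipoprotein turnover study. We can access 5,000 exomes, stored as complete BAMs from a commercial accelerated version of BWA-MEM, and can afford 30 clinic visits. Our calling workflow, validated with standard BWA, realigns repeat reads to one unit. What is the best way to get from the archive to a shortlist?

Best answer: Notice that the archive has already filed each item under one of several almost indistinguishable headings. If you fetch a single heading, you inherit the filing decisions, and re-examining what you fetched won't reveal what went elsewhere.

Your headings are KIV-2 and the neighbouring kringles, and the commercial aligner did the filing. A carrier whose variant reads were placed next door could be overlooked, while a noncarrier with stray reads could take up a clinic visit.

The single-unit realignment doesn't undo this, and an aligner sold as equivalent doesn't automatically inherit your accuracy. Group each whole BAM by read name, convert to paired FASTQ, and remap to the whole genome with your validated version, options and reference before extracting. If 5,000 is daunting, process a subset both ways, and skip the remaining remapping only if the calls match.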